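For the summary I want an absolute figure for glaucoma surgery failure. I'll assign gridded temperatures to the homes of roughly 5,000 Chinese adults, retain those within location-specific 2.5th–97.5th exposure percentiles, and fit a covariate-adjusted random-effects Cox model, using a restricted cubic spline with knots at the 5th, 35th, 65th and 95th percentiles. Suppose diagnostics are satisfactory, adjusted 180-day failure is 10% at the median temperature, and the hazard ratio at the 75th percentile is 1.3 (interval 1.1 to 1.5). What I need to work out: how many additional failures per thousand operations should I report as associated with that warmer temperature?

Let's start with what the model responds to, which is the rate of recorded failure among patients still at risk. We need to turn that rate into a probability. With the median as reference, 90% remain free of failure at 180 days. Under proportional hazards, the warmer figure is 0.9 raised to the power 1.3, or 0.872, giving 12.8% failure. Simply multiplying 10% by 1.3 would overshoot slightly.

Could the modelling produce this signal if temperature were unrelated to failure? Splines can wander at the edges, but we are comparing the median with the 75th percentile, where data are plentiful. Trimming on exposure doesn't itself create an association. With no association, we would expect a ratio near 1, and our interval excludes that. Seasonal differences in patients or attendance could contribute, but that limits a causal claim, and we are only saying "associated with".

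We might also worry that the ratio is conditional on covariates and random effects, while the 10% may be an average. Variation in baseline risk shrinks the difference a little, but at this failure rate it would probably change it by only one or two per thousand, well inside our uncertainty.

So we report about 28 additional failures per thousand operations by 180 days, 128 versus 100, associated with the 75th-percentile rather than the median temperature. Converting the limits the same way gives roughly 9 to 46 per thousand, treating the 10% baseline as fixed.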